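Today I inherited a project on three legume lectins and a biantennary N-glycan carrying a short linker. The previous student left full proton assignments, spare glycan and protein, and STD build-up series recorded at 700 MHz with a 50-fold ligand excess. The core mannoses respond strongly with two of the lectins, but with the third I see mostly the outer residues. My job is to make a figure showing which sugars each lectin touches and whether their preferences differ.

It is tempting to draw three percentage maps and announce that the third lectin prefers the antennae. But a core mannose could lack STD precisely because it sits in the site. In fast exchange, binding adds a linewidth of roughly pΔω²/(πk), with p the bound fraction, Δω the binding shift in radians per second and k the exchange rate. Because the shift is squared, even a small bound fraction can flatten a signal. Build-up slopes will not bring it back.

My order of work will be as follows.

1. I will record the glycan alone at 700 MHz, matching buffer and temperature. Protons that are already broad, perhaps near the linker, go down as undetermined.

2. I will superimpose this on each lectin's off-resonance spectrum, including an unfiltered version, and check every assigned signal for width and height. This decides what the figure can show, so it comes before selecting peaks.

3. For lectins without marked selective broadening, I will compute (I_off − I_on)/I_off, take initial slopes and scale the largest to 100%.

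4. For any lectin that severely broadens particular protons, I will calculate no percentage map. One color will mean "broadened, probably involved, STD unmeasurable," and another will mean "clear STD."

5. I will interpret the colors jointly. A broadened core with saturated antennae suggests that both take part, perhaps in alternative binding registers. "No contact detected" is reserved for sharp residues without STD.

6. I will compare percentages only between lectins that passed the overlay, and compare the others qualitatively.

The evidence behind this reading of broadening is limited, so I want my own check. Extra glycan or a competing sugar should narrow the affected lines, and changing temperature tests for exchange. Broadening throughout the spectrum would point me toward shims, viscosity or aggregation. My legend will claim no distances or affinities from linewidths.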